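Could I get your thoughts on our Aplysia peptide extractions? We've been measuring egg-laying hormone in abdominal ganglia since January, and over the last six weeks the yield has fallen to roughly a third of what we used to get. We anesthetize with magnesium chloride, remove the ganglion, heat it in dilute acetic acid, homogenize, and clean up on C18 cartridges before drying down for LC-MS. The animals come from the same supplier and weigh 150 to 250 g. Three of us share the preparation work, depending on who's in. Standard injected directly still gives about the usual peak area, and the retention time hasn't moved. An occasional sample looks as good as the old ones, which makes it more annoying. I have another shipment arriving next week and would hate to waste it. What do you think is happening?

My best bet is that the bag cell clusters are being partly left behind. They hold nearly all the hormone and sit where the pleuroabdominal connectives join the ganglion, so a close cut can remove them. That would fit three dissectors and the occasional normal sample. Normal signals from peptides found throughout the ganglion wouldn't rule it out, since losing the clusters would barely affect them. Sort your yields by preparer, shipment and cartridge lot today, and see what changed six weeks ago.

I'd consider the causes in this order:

- If yield follows the person, compare dissections. Cut the connectives at least 5 mm in front of the clusters, confirm that both are present, and handle them gently after full anesthesia, since stimulation can trigger release.
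- The heating may have drifted, letting proteases survive. Drop tissue immediately into acid already near boiling and hold for ten minutes, checking the temperature inside a tube.
- Cleanup or drying may be losing peptide, which directly injected standard wouldn't reveal. Use fresh solvents and low-binding tubes, keep the cartridge wet before loading, elute with about 60 to 70% acetonitrile containing acid, and stop short of dryness.
- The animals may have smaller stores, because these vary with season and maturity even at the same weight. Suspect this if yield follows shipment. Ask the supplier about age and source, house animals separately and note any egg laying.

Before the shipment, take standard through the whole procedure, and also spike halves of a poor extract, one before cleanup and one just before injection, keeping a little unspiked for comparison. Loss of only the early spike implicates cleanup or drying, while a weak late spike indicates ion suppression. If both recover, look at the dissection, heating or animals.

Next week, have all three of you prepare two animals each, side by side, photographing the clusters and extracting the connective trimmings separately. Keep the rest alive until you have the results. If everyone gets low yields from intact clusters with good recovery, request mature animals from another batch.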